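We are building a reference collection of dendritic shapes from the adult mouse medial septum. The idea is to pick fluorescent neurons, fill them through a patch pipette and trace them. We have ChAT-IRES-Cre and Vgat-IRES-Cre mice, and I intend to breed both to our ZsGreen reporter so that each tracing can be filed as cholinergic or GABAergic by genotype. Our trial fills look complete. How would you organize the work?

The detail that stands out is the Vgat driver paired with an inherited reporter. That reporter stays on in any cell that ever made Cre, which in the basal forebrain can include most cholinergic neurons. Filing by genotype could therefore put the same cell type in both collections.

1. Label the GABAergic group virally, using Vgat-IRES-Cre mice without the reporter. After confirming septal coordinates in a pilot, inject about 30 nl of hSyn-DIO-mCherry AAV at eight weeks and fill cells at twelve. Partial coverage is harmless because you trace few neurons.
2. Validate that label by Vgat in situ hybridization, and test for leak in Cre-negative littermates.
3. Keep the ChAT cross provisionally, discarding animals with plainly misplaced fluorescence. Such crosses generally approach complete specificity here, matching adult injection.
4. Stain both groups for ChAT, because experience is mixed across labs and your reporter needs its own test. Double-positive cells divided by fluorescent cells should reach 95% in the cholinergic group, however labeled, and be near zero in the other.
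5. Confirm each biocytin-filled neuron's identity before filing it.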